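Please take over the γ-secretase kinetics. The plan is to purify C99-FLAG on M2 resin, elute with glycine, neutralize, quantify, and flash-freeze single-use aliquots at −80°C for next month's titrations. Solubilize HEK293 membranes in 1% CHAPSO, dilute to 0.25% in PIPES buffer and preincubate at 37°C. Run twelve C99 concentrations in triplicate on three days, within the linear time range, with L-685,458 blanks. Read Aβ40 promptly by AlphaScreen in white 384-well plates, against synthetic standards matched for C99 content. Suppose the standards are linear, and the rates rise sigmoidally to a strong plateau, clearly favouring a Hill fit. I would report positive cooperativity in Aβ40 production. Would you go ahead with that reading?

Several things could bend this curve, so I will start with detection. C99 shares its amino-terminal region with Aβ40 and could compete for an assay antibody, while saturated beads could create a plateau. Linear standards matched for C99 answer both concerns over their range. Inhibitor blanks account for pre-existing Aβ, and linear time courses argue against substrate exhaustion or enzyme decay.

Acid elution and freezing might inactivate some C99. That alone would only rescale the concentration axis, but could stored substrate also change the signal that a given amount of product gives? C99 and Aβ both self-associate, freezing concentrates protein between ice crystals, and these aliquots will wait about a month. Any aggregates they bring into the reaction could gather up newly made Aβ. AlphaScreen reports only that two beads are close, so beads bound to different molecules in one cluster also count, and signal need no longer be proportional to product.

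Such a distortion could matter most where product is scarce, and those low points largely decide whether a Hill fit wins. A strong plateau shows only that plenty of C99 remains cleavable. Synthetic peptide has not been generated and incubated in the reaction, so the standards could stay linear while the samples misbehave. Three days of titrations from one frozen batch would all share the fault. I cannot say that this is happening, but the controls leave it open.

I would not report cooperativity yet. I would repeat the titration with C99 used immediately after elution, neutralization and quantification. I would also serially dilute real low-substrate reactions, read against C99-matched standards, to confirm that calculated Aβ40 multiplied by dilution factor stays constant. Only a sigmoid that recurs with fresh substrate and passes that test deserves interpretation.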